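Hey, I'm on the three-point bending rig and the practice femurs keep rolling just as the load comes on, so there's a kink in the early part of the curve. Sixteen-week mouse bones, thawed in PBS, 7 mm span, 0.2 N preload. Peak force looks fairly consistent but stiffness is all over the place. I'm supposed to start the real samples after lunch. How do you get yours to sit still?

Most likely 0.2 N isn't seating them, so they settle under load, which affects stiffness much more than peak force. Try this on your spares:

1. Clean off tissue at the contact points and lay each femur posterior side down, with the condyles and third trochanter clear of the supports.
2. Raise the preload to about 1 N, steadying the bone with forceps and then letting go.
3. If the kink persists, cycle between 0.5 and 2 N three to five times first.
4. If they still roll, try anterior side down or a 6 mm span, then keep that setup throughout.

Keep the bones wet and fit stiffness to the straight section above any kink. Get three clean curves in a row before starting the real samples.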